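Why would healthy old lungs score badly against a pooled reference? Its oldest data lean toward the ancestry group with the largest volumes, which probably flattens the predicted decline with age. Any trend can be bent like this when its contributors change from one end to the other.

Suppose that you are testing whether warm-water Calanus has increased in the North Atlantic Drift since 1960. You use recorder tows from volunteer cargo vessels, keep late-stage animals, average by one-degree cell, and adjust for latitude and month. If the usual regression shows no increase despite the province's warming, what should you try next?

Ocean cells contribute unevenly across years, as ancestries do across ages. A growing share of cold cells would hide an increase, and you would wrongly report no response. In the Drift, adjusted temperatures at recorder locations actually fall, probably through route changes, so the bias outweighs the warming. Shelf provinces can agree well, but that is no reassurance offshore.

1. From one gridded product, assemble temperatures for the sampled cells and months, weighted like your counts, and for the entire province.
2. Fit month, centred latitude and year to each, and compare year slopes with their intervals.
3. If they differ, plot sampling longitude against year and refit on cells visited throughout. This should narrow the gap if routes are responsible.
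4. If the gap persists, confine the Calanus result to the sampled locations.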